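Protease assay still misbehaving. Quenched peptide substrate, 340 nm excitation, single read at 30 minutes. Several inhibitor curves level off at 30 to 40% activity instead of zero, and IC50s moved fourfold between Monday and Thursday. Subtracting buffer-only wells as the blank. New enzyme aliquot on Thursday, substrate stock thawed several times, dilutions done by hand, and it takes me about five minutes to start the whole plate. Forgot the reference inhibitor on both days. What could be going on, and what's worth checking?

You probably have two problems. The plateau is most likely compound fluorescence, which is common at 340 nm, or background from degraded substrate, and a buffer-only blank removes neither. The IC50 shift more likely comes from the enzyme aliquot or the dilutions.

- Check background first by reading substrate alone, then substrate with each inhibitor dilution, all without enzyme. Signal that rises with dose implicates the compound. High signal from substrate alone would give every curve a similar floor, so compare fresh stock and freeze single-use aliquots.
- Compare the enzyme aliquots side by side, if any of Monday's remains. A more active one can exhaust substrate before 30 minutes and inflate IC50s, and tight-binding inhibitors also track enzyme concentration. Choose an amount that keeps turnover below about 10%.
- Make two independent dilution series in DMSO, changing tips at each step and holding final DMSO constant at 1% or less. Disagreement between them points to pipetting.
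- Remove the timing error, since five minutes is a sixth of your incubation. Preincubate enzyme and inhibitor for a fixed 15 to 30 minutes, then start with substrate from a multichannel.
- If the plateau survives proper blanks, suspect poor solubility. Look for cloudiness at the top doses, spin and retest them, and include 0.01% Triton X-100 to limit aggregation.

The most useful change is to read every minute for 30 minutes and fit initial slopes. That removes constant background, makes the stagger largely irrelevant and reveals curvature. If you must use an endpoint, subtract matched no-enzyme wells and stop the reactions in the order and at the pace you started them.

Put the reference inhibitor into your saved plate map. If it reaches zero while your compounds still plateau, the remaining problem lies with those compounds, and an HPLC cleavage assay can confirm whether inhibition is really partial.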